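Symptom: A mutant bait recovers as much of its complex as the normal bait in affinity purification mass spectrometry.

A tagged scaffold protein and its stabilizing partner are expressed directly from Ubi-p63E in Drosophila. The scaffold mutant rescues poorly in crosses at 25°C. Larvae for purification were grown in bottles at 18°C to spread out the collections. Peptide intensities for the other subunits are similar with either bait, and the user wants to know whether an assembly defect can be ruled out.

Declaring assembly normal could discard the real explanation for the failed rescue. The purified larvae may have contained more scaffold than the animals scored for survival, and a high concentration can drive a weakened complex to form. Normalizing to bait peptides cannot undo that shift in binding.

Cooling lowers GAL4/UAS expression, but it can raise the abundance of proteins made directly from Ubi-p63E. This expectation is provisional. It rests on MSL1 and MSL2 expressed together at 86Fb, with neither the size nor the mechanism established.

Remedy:

1. Repeat the key purification with mutant and control larvae reared at 25°C, using the copy number from the rescue crosses. This is the most informative step.
2. Grow each genotype at both temperatures in several independent batches. Save input lysate from the same sex, stage and tissue used for purification. Eluates are a poor guide to abundance because beads can saturate.
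3. Immunoblot the inputs for scaffold and partner, with nontransgenic larvae to show native levels. Cooling may add to existing overexpression, and extra partner may protect still more scaffold.
4. Read the bands against a twofold dilution series and normalize to a loading control. Take R as the 18°C value over the 25°C value. An increase is supported when the confidence interval for log R across batches sits above zero.
5. Should the mechanism matter, assay transgene RNA, examine an unrelated Ubi-p63E reporter at the same site, and blot animals lacking the partner transgene.

If the mutant loses subunits at 25°C and R exceeds one, extra protein may have hidden its defect in the cold. If R is near one, dosage is unlikely to explain the disagreement between assays. If the complex remains intact at 25°C, there is better reason to investigate a step after assembly.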